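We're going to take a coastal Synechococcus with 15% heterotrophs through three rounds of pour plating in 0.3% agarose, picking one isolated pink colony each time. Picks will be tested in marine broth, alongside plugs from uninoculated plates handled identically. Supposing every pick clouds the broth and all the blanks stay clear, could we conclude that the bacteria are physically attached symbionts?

**Best answer:** Most people would first blame your sterile technique, but clear blanks would make that unlikely.

Your inference assumes that organisms collected together started together. That fails whenever one can move during incubation, since a late arrival looks just like an original partner. Pour-plate colonies often stay contaminated, probably because heterotrophs swim through the soft gel. Each of your rounds offers that opportunity again, so you could end up describing free-living bacteria as attached.

To test it, block movement while preserving the chemical help that single Synechococcus cells often need. Seed the nutrient agarose with 100,000 live helpers/mL, top it with a 0.2 µm filter, and immediately spot 10 µL drops at 125 cyanobacteria/mL. Let them dry completely in the hood. After four to six weeks, look for roughly 1.25 colonies per spot as support for single founders. Then test many picks by broth and SYBR staining. Any clean clones would show that the partners can be separated.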